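Rheologists time the rearrangement of protein droplets by finding the frequency at which elastic and viscous responses are equal. This presumes a single relaxation process. If a second, faster one contributes enough viscosity, the reported time comes out far too short.

Surgeons map tumours by fitting spectra as a fluorescent marker plus background. Leaked lamp light can make that background rise with wavelength. A fit that only allows it to fall diverts the light into residuals and marker estimates, probably understating weak signals.

In both, an untested assumption is paid for by the quantity being sought.

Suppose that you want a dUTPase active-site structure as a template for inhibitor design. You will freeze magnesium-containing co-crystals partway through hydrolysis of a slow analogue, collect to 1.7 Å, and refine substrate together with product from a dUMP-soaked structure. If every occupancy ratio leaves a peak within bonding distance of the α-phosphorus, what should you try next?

Changing the ratio never tests the supplied shapes, so any error in them must emerge elsewhere.

| Case | Imposed | Missed | Consequence |
|---|---|---|---|
| Droplets | One process | Faster process | Time too short |
| Tumours | Falling background | Leaked light | Uncertain marker level |
| Crystal | Soaked pose | Oxygen on the attack axis | Apparent fifth ligand |

You might therefore design inhibitors to mimic an intermediate that the crystal doesn't contain. Unlike the other cases, this one isn't settled by a more flexible fit, because a pentacovalent model can match as well as the correct mixture.

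Obtain an independent product reference by ageing identical analogue co-crystals. Product formed there can hold its post-inversion pose without ordered metal or leaving group, whereas soaked dUMP can relax by about 1.6 Å. Withhold fresh analogue and wait roughly 3/k, where k is the measured hydrolysis rate constant. Verify that the β- and γ-phosphates are gone, and build the monophosphate from omit density. If its oxygen lands in your peak, refine it with substrate as two tetrahedral species whose occupancies sum to one.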